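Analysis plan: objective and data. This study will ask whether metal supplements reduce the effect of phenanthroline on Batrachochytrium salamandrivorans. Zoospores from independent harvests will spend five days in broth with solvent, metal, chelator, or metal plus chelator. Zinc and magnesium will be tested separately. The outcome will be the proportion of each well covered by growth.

All five days fall within exposure, when rescue can be undetectable. At 20 µM, in the one strain characterised, either metal helps only by partly restoring subsequent growth. We will therefore image on day 5, move all wells identically to plain medium, and reimage on day 9. Because the benefit depends on dose, we will test 4, 20 and 100 µM. A beta mixed model accounting for harvest, corrected for multiple comparisons, will contrast combined and chelator-only wells at each time. An advantage confined to day 9 will be reported as improved recovery.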